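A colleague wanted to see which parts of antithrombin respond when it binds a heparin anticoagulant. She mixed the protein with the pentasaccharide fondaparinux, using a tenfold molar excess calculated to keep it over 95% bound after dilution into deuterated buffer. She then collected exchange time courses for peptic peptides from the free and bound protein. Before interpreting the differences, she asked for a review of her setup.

Saturating with ligand is standard, but it can fail with full-length heparin, whose chains gather several proteins, spreading protection and ruining coverage. There, one starts near five proteins per chain, labels for 30 seconds or less and titrates. Experience with that remedy is mixed, so check it in a deuterated pilot.

Fondaparinux, however, is five sugars long and binds a single antithrombin. It cannot collect proteins along a chain, so her excess is appropriate. She should make the routine coverage checks and interpret the differences as usual, allowing for conformational changes.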